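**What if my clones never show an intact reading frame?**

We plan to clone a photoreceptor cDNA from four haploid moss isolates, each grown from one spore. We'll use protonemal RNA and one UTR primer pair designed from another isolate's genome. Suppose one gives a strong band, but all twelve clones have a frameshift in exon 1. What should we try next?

**Best answer**

Most people would suspect a hidden second allele, but a single-spore haploid has none.

I'd question inferring absence through one route of recovery, since whatever that route handles badly stays hidden however hard you sample. Assemblies built first from short reads can lose whole gene clusters in GC-rich bacteria, possibly through library bias, despite deep coverage. Your primer could likewise be passing over an intact transcript, making the gene look broken.

Even without heterozygosity, duplicated first exons with different 5′ UTRs can amplify so unequally that the primer picks the majority clone. To check that possibility in your moss, add a second, non-overlapping forward primer now, for all four isolates. Keep the reverse primer, and score about twelve clones per reaction separately. If another form appears, sequence the locus and upstream DNA to locate each copy before choosing a sequence.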